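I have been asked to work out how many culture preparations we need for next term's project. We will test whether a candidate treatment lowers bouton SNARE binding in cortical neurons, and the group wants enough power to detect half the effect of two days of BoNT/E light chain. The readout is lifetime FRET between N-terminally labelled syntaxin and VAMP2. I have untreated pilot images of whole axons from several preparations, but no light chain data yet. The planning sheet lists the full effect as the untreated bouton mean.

What catches my eye is that BoNT/E cuts SNAP-25, while our labels sit on the N-termini of the other two SNAREs. The sheet assumes that their binding falls to zero. In fact, silencing clears the post-fusion cis complexes, but syntaxin and VAMP2 stay associated in boutons, at around 15% bound. I need that floor before I can calculate anything.

First, I will fit the pilot decays with components near 0.5 and 3.5 ns. Unless incomplete decay is already modelled, I will multiply each amplitude by 1 − exp(−T/τ), using the pulse interval T and its lifetime τ. The normalised fast amplitude gives the bound fraction. I will keep only cells with near-endogenous acceptor, calibrated by staining, since expression shifts this value.

Second, I will measure boutons, B, and adjacent shafts without docked vesicles, S. C-terminally tagged probes can confirm that cis complexes are evenly distributed, and total minus cis should match B − S.

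Third, I will set the silenced floor at F = B − S + c, trying c from zero to five points because this pair tends to remain somewhat above the difference. The full effect is then B − F = S − c, and our target is Δ = (S − c)/2.

Fourth, for two independent groups, 80% power and a two-sided 5% test, I need about n = 16σ²/Δ² preparations per group, where σ is the standard deviation between preparations. If the true drop is only half of B, as it may well be, we need four times the number the sheet implies.

Finally, I will request a silenced pilot, because my floor is only approximate. I will verify SNAP-25 loss and faded shafts, and check crowding with syntaxin/syntaxin. Remaining hotspots, probably binary complexes, will not count as failed silencing or as evidence of release readiness.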